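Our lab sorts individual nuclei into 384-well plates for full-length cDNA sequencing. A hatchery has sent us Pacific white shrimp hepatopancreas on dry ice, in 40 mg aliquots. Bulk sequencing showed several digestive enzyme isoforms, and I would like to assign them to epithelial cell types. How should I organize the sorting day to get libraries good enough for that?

Plan around a brief isolation with no detergent. A sorter needs intact nuclei just as a droplet chip does, and this organ gives them up simply by thawing in buffer. Routine Tween lysis would act on bare nuclei, causing damage that gating cannot repair.

Beforehand, make a stock of 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂. For mincing, mix 2 mL with 20 µL of 2% BSA and 1.86 mL of nuclease-free water. For washing, use half-strength stock with 40 U/mL RNase inhibitor.

On the day, put a still-frozen aliquot into 1 mL of mincing mix on ice. Give it 60 seconds with scissors, 30 with a P1000 and 30 with a P200. Filter straight away at 40 µm and then 20 µm to protect the nozzle. Follow with 1 mL of mincing mix and 3 mL of wash. After five minutes at 500 g and 4°C, resuspend in 800 µL of wash and sort DAPI-positive singlets.

Support comes from droplet work, so check nuclear shape and one plate's cDNA before scaling up to compare splice junctions between cell types.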